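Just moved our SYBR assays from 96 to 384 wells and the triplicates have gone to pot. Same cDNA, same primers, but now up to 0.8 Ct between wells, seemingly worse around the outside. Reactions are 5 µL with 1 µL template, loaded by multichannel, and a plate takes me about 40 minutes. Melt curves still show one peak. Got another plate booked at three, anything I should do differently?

My best bet is evaporation during those 40 minutes, compounded by pipetting 1 µL with a multichannel. Worse edges point to evaporation or a poor seal, and single melt peaks make a primer problem unlikely.

For three o'clock, I would change these things:

- Dilute the cDNA so you pipette more. For example, dilute it twofold and add 2 µL to 3 µL of mix, reducing the water accordingly. If reagents allow, use 10 µL reactions with 4 µL of diluted template, which are more forgiving.
- Alternatively, premix cDNA and master mix for each triplicate with about 15% extra, then dispense the whole reaction volume. This removes template pipetting as a source of replicate scatter.
- Get everything ready in strip tubes first and aim to load within 15 minutes. Keep the plate on a cold block and cover finished sections.
- Use a low-volume multichannel, seat the tips firmly and check that the levels match. Reverse pipetting helps with the master mix.
- Press the optical seal down hard with an applicator, especially around the rim. Spin for a minute at about 1,000 g and check for bubbles.
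- Leave the outer two rows and columns free of samples if you have room.

Check that the run template has the right volume and passive reference setting too. If you still have the last plate, look for low liquid levels around the edge, which would suggest the seal leaked. Errors repeating along particular rows suggest a pipette channel, while scatter confined to Cts above about 30 suggests too few copies and calls for more cDNA.

If there is space, put one bulk reaction mix into a dozen edge wells and a dozen central wells. They should agree within about 0.2 to 0.3 Ct. If the edges still differ with volumes intact, use the inner wells for now and ask for the block uniformity and optical calibration to be checked.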